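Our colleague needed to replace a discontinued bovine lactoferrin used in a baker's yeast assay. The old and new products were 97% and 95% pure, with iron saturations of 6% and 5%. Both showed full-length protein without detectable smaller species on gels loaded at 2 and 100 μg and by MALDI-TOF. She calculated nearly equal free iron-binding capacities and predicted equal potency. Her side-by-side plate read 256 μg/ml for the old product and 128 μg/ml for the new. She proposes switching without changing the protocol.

Her proposal is sound. The concern with predicting potency from binding capacity arises when products differ in fragment content. A fragment-rich dairy powder can inhibit yeast at around a tenth of the concentration needed for intact protein, even at matched iron saturation. Had one product contained extra fragments, she would have needed to compare untreated, depleted and loaded portions of each.

Here, the heavily loaded lanes and mass spectra show that both products are intact. There is no fragment difference to undermine her calculation.

Purity multiplied by the unoccupied fraction gives 0.97 × 0.94 = 0.91 for the old material and 0.95 × 0.95 = 0.90 for the new. That difference is far too small for a twofold dilution series to resolve. Her readings are one well apart, which is ordinary assay variation and does not establish that the replacement is stronger.

She should adopt the new product at the same concentrations, keep the medium and endpoint unchanged, and record the lot change. The usual growth and sterility controls are sufficient.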